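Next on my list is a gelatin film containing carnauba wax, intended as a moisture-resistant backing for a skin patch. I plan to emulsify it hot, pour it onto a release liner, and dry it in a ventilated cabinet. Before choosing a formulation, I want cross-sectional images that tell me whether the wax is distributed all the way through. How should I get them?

Most people would snap a frozen strip, put it in the SEM, and accept an unlayered edge as the answer. That would tell me whether the interior is compact and holds globules, but it would leave dispersion open. Pea protein films with candelilla wax look unlayered by that route, yet their stained sections show three layers under differential interference contrast (DIC).

Those are slowly dried films with coarse wax, partly undissolved protein and no added emulsifier. My gelatin should dissolve fully, and my wax and drying differ, so for me hidden layering is a risk to check. I will copy the complete optical procedure, since it is unclear which part accounts for the different picture.

I have to start before casting, by staining the carnauba with Sudan Red III ahead of emulsification. I also need plain gelatin films, made and dried the same way, to show what appears without any lipid.

Before removing the liner, I will mark the exposed side. Then I will section the waxed and plain films in the same manner and examine them under DIC at 200×.

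Next comes bright field, using only slices of even thickness. If a border is redder than the middle, that suggests wax has concentrated there. If it is no redder, I should think of an edge effect or settled protein, especially when plain gelatin has the same border.

Finally, I will use SEM on the two flat faces, at 1000× for the exposed side and 2500× for the liner side. Across several areas, I will look for porous patches on the former and irregular particles on the latter, always against plain gelatin. Those textures cannot identify wax, so I will read them together with the color.

Any formulation with a redder border goes into my records as probably enriched at that face. I will take one forward as dispersed when the red runs evenly through it and neither face looks coated.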